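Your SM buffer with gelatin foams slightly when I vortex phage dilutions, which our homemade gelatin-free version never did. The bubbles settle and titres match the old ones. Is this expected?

Yes, that is expected. Gelatin is a protein that stabilises air bubbles, so even the usual 0.01% in SM buffer gives a little foam on vortexing, whereas a plain salt buffer does not. It is there to protect phages during storage and dilution. Since the bubbles settle and your titres match, you can carry on using it as you are.

The only practical nuisance is that bubbles can make pipetting less accurate, so draw from below the surface or give the tubes a brief spin before opening them. If you would like less foam, use a one or two second pulse at moderate speed, or invert the tubes several times. Gentle mixing is also a good habit with large tailed phages, some of which lose infectivity with prolonged, hard vortexing.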